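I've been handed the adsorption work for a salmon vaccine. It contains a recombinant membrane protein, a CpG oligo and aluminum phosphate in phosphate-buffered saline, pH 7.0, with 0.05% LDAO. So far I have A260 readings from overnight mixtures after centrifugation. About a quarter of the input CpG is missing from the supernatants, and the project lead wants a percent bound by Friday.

Ordinarily I'd call everything missing bound, but that assumes only the mineral removes CpG. LDAO at this level can deplete it too, apparently by precipitation, even in neutral saline that looks clear. Aluminum phosphate is negative and should bind little, so the detergent is my first suspect. A mineral-free tube in our buffer would also lose oligo, making it a misleading reference.

The evidence is limited and varies between labs, so I need to test our oligo. I'll total the LDAO from every stock, then prepare aluminum-free CpG with none, the carryover level and 0.05%. All tubes get our overnight hold and spin, followed by A260 against matched blanks. Recovery is each supernatant concentration divided by the detergent-free one.

Only where recovery is complete within replicate error will I add adjuvant and use bound fraction = 1 − (supernatant/control). If recovery is low, I'll omit components singly to confirm why, reduce LDAO as far as protein solubility allows, and recheck with antigen present. Friday's number depends on those tubes.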